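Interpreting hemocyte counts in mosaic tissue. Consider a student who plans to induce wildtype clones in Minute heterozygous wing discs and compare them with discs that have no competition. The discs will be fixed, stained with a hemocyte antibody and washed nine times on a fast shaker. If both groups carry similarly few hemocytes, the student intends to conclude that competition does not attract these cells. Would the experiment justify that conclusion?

It would not, because heavy washing can empty both groups. Three or four gentle 10-minute washes clear most hemocytes from wildtype discs while leaving more on competing discs, but further washing depletes these as well. Unwashed counts are widely variable. Since outcomes differ among laboratories, the student should fix both groups together and, using a fluorescent reporter instead of antibody, count after zero, four and ten gentle washes and four vigorous ones. Even a clear gap shows retention and does not directly measure attraction. The student should then standardize fixation and washing and report unwashed and washed values together.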